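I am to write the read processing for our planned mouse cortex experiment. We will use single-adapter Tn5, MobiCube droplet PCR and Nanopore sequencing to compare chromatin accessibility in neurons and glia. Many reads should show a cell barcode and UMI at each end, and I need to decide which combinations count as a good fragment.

I should keep reads whose two UMIs are identical, provided the insert aligns once, along with reads that have different UMIs or only one barcode. My instinct would be to distrust two identical random tags. But in dscNanoATAC of human GM12878 cells, they appear on roughly 80% of dual-barcode reads, and excluding them halves the usable yield.

Cortex need not give that percentage. I'll sample about 100,000 reads ahead of any clipping filter and compare agreement within reads against UMIs shuffled within each cell. I want a large excess over the shuffle, many different UMIs among the matches, and single alignments. An insert that continues into its own reverse complement still goes out.

For the full run, I'll extract both tags and reject reads whose cell barcodes conflict or have no whitelist match. I'll take primary alignments with MAPQ of 30 or more and soft and hard clips each below 150 bases. Then I'll define duplicates by cell barcode and mapping coordinates, leaving UMIs out of that decision.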